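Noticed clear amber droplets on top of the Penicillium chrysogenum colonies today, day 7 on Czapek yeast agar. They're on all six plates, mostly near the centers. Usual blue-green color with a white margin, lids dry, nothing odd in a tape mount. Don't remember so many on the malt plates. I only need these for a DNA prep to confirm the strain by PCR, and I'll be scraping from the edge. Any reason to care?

No, those droplets are normal exudate. Penicillium chrysogenum commonly produces yellow to amber drops over the older parts of the colony, often more on Czapek yeast agar than on malt. They won't affect a prep from the edge.

Scrape about 20 to 50 mg from the white margin, where young hyphae lyse more easily and carry less pigment. Take as little agar as possible, since it can inhibit PCR, and bead beat before extracting. If the PCR is weak, try a 1:10 template dilution first.

For identification, beta-tubulin (benA) separates P. chrysogenum from close relatives such as P. rubens better than ITS does. Confirming the exact strain requires a strain-specific marker.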